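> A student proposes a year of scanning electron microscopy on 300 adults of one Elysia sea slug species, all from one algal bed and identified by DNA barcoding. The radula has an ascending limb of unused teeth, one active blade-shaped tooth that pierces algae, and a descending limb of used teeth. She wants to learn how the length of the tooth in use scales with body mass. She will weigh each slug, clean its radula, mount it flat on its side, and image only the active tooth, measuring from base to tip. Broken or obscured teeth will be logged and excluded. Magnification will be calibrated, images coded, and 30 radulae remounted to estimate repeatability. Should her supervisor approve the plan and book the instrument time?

The thing I'd question first is whether the active tooth reflects the slug's present size. It was formed earlier and moved along the ascending limb, so it may have been built by a smaller animal. That would matter if she were asking how tooth production tracks growth. But she is asking about the tooth in use, and any lag is part of that relationship.

Would she do better to measure the whole row, then? The used teeth preserve a history, but she has no past body masses to pair with them, and they aren't independent animals. One active tooth per weighed slug is the right unit.

Could she lose track of that tooth during cleaning? As a matter of general anatomy, these slugs have a single file of teeth on a ribbon, with the working tooth at the bend between the limbs. Its position identifies it, and a side mount shows both that position and the blade's length. Tilt could shorten the apparent length, but she is mounting flat, and the 30 remounts will reveal how much mounting varies. Broken or hidden teeth are logged for animals already weighed, so any concentration of losses among small slugs will be visible.

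I also wonder about diet, because tooth form can vary with food in some sacoglossans. Here, though, the animals share one algal bed and are barcoded, which leaves little reason to suspect that different diets or cryptic species will manufacture a slope. Wet mass is somewhat noisy in a soft animal, but adult slugs commonly differ severalfold in mass, which should comfortably exceed ordinary weighing error.

Finally, tooth length might level off in adults. With 300 animals, a shallow or flat relationship would be an informative answer about adults in this population, so that outcome wouldn't waste the year.

None of these objections breaks the link between her measurement and her question, and I'm fairly confident the design will deliver. Her supervisor should approve it as written and book the instrument time.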